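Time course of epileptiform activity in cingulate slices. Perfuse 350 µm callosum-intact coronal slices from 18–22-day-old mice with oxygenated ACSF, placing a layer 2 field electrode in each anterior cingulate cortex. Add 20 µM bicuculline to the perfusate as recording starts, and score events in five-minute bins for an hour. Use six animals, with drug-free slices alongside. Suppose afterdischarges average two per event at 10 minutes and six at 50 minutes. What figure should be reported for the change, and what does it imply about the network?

Our clock starts when the drug enters the perfusate, so let's ask whether the 10-minute point is simply underdosed. With a rough tissue diffusion coefficient of 3 × 10⁻⁶ cm²/s, a 350 µm slice equilibrates with a time constant of about one to three minutes, depending on whether both faces are washed. We add a couple of minutes for ordinary bath exchange. Since 20 µM is roughly ten times the half-blocking concentration, even partial equilibration removes most GABA-A inhibition. Penetration can shape our first bin or two, but explaining a rise over the next forty minutes would need unusually slow perfusion.

Could the slices just be deteriorating? Healthy juvenile slices normally last for hours, and quiet drug-free slices would argue against ageing alone generating discharges.

So we report a threefold increase, from two to six afterdischarges per event between 10 and 50 minutes, which is four more per event or a 200% rise, with uncertainty calculated across the six animals. It implies that the network becomes progressively more prone to repeated discharge during sustained disinhibition, beyond the immediate effect of receptor block. These field recordings do not tell us whether the underlying change is synaptic, intrinsic or ionic.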